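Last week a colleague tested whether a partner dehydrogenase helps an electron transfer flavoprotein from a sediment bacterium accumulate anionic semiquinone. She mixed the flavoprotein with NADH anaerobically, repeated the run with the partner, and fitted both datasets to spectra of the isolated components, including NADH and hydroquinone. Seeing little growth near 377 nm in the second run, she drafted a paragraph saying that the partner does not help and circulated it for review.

The conclusion is premature. Her fit assumes that bound and free semiquinone absorb alike, yet a partner can increase the radical population while diminishing its absorbance. With only one pair as precedent, she needs direct measurements.

She should add partner to dithionite-prepared semiquinone anaerobically, without more reductant, and look for a shortfall against the dilution-corrected sum of separate spectra. Electron paramagnetic resonance (EPR) must exclude radical loss. Her paragraph should then rest on matched frozen endpoints with and without partner, quantified by nonsaturating EPR double integrals against known standards.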